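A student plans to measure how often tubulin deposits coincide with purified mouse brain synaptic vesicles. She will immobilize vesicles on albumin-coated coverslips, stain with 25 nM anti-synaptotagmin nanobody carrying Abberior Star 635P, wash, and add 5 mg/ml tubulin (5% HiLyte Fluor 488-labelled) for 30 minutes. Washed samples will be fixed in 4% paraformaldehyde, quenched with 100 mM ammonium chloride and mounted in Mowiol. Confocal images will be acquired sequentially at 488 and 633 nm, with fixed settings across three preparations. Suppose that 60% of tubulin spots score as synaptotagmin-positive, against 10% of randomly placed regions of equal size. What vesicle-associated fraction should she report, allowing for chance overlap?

Random regions measure how often a patch of coverslip contains synaptotagmin signal by chance. Tubulin spots differ from those regions in also containing concentrated, fixed protein and green dye. Any far-red signal from the deposit itself would therefore inflate the 60% without affecting the 10%, and would survive the correction.

To explain the excess, however, that signal would have to lift over half of otherwise negative deposits above a threshold set for a bright far-red label. HiLyte 488 absorbs essentially no 633 nm light, and sequential acquisition means that its excitation is off while the vesicle channel is recorded. Tubulin has no far-red chromophore, and formaldehyde-induced fluorescence is weak and lies mainly at shorter wavelengths. In a thin, washed and quenched preparation, these sources should fall well below the nanobody signal.

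Deposits could also trap nanobody and become positive without a vesicle. But the nanobody is applied at only 25 nM and washed out before tubulin arrives, leaving little to redistribute. A vesicle-free coverslip taken through the same steps would check both possibilities, although neither is likely to move the estimate appreciably.

The random regions are therefore a reasonable baseline. If a fraction f of deposits is truly associated and scores positive, the remainder still overlaps a vesicle by chance 10% of the time. Thus 0.60 = f + 0.10(1 − f), giving f = 0.50/0.90, or 0.56. Simple subtraction gives an excess of 50 percentage points, which slightly understates the fraction because it also deducts chance overlap from truly associated deposits.

She should report that about 56% of tubulin deposits are associated with synaptotagmin-positive vesicles after correction for chance, alongside the observed 60% and the 10% random baseline.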